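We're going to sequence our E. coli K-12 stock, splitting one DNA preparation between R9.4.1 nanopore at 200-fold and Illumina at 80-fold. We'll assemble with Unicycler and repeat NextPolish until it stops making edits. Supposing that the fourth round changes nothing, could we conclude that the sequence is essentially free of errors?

A genetic mismatch between the read sets is the usual fear, but your single preparation disposes of it. My concern is that you'd be taking one tool's silence as proof. Repeated correction stops when the corrector runs out of faults that it can see, whatever else remains.

NextPolish sees poorly inside repeats, so you could declare a sequence finished with dozens of bases still wrong. Long-read polishing probably mends such sites, at the price of errors that short reads can see.

In Salmonella, putting medaka first raises errors into the thousands, but NextPolish then finishes at about six instead of several dozen. For E. coli that gain is only a reasonable suspicion. Take a copy of your Unicycler assembly through one medaka round, using the matching basecaller model, and four NextPolish rounds. Compare the two end products, and wherever they differ, particularly in repeats and homopolymers, use both read sets to decide which is right.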